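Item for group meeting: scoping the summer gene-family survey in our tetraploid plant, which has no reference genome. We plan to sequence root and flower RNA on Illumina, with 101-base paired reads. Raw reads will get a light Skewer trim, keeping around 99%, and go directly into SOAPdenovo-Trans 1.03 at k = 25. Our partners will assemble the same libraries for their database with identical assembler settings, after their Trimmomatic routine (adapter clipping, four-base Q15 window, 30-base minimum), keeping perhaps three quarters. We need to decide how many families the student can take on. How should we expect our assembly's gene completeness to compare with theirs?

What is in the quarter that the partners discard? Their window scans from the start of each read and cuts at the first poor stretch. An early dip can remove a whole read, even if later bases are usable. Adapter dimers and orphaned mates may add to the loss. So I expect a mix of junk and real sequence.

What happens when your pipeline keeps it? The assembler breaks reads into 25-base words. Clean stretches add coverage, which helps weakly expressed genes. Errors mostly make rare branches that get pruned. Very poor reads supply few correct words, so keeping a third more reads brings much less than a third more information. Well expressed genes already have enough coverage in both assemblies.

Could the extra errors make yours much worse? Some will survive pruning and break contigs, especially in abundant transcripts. How many genes that costs depends on the assembler, and here I rely on limited experimental evidence, since the settings alone cannot tell me. SOAPdenovo-Trans at k = 25 can recover only about half as many conserved genes from lightly trimmed reads as from strictly trimmed ones. Trinity and Trans-ABySS usually gain slightly from light trimming. The cause is unproven and the size is rough, but I expect your assembly to be substantially less complete than your partners'.

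So I would correct the reads with Rcorrector, then use their adapter clipping, four-base Q15 window and 30-base minimum, accepting the lost quarter. Keep the uncorrected reads, because correction may erase differences between the tetraploid's gene copies.

Then compare BUSCO recovery with one run of your original pipeline. A large gain would show that the preprocessing was costing genes. Two good scores would mean your reads tolerate either route. Two poor scores would send me to Trinity. Give the student a small core of families now, and expand it from the better assembly.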